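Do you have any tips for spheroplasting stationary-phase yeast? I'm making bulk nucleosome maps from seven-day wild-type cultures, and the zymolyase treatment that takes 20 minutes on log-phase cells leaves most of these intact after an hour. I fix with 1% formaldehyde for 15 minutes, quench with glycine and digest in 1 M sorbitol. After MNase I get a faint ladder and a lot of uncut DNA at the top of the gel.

Add a reducing pretreatment and use more zymolyase. Stationary cells have thick, disulfide-rich walls, and your uncut DNA most likely comes from cells that MNase never entered.

1. Keep your fixation. After quenching and washing, incubate in 100 mM Tris pH 9.4 with 10 mM fresh DTT for 15 minutes at 30°C.
2. Wash into 1 M sorbitol, 50 mM Tris pH 7.5 and 10 mM beta-mercaptoethanol.
3. Start with 2 mg/ml Zymolyase 100T at about 20 OD units per ml, rotating at 30°C. Allow one to two hours, and mix the enzyme stock first because it settles.
4. Every 20 minutes, dilute a sample into 1% SDS and look for about 90% ghosts or wall-less cells by phase contrast. Fixed cells lyse reluctantly, so compare with digested, fixed log-phase cells.
5. Wash gently in sorbitol, resuspend in MNase buffer containing calcium and 0.075% NP-40, and run a fresh twofold MNase series, aiming for about 80% mononucleosomes.

If the top band persists while the ladder collapses to monomers, walls are still limiting. If everything shifts down together, you needed more MNase.

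Should the walls still resist, cryogrind the fixed cells and digest the lysate, treating any log-phase comparison identically. I wouldn't sequence the current faint ladder, as it probably overrepresents the more easily opened, nonquiescent cells.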